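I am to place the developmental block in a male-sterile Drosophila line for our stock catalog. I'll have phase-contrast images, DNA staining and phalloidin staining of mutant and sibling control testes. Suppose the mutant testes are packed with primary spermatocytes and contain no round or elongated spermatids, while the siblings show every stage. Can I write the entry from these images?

Light microscopy shows readily which germ cell stages are present, although it can miss a failure to wrap and strip individual spermatids. That gap matters when someone wants to call individualization normal. Fertile males with coordinated cones and large bulges can still have many defective cysts, so such a claim needs electron microscopy of mature cysts against a control.

Here there would be no spermatids at all. Individualization acts on elongated cysts, and these cells never get that far. I would have no mature cysts in which to score membranes or leftover cytoplasm. Whatever causes the arrest, ordinary staging can place it.

I'll work through it in this order.

1. I'll dissect mutants and siblings of the same age and rearing, taking several males so that one damaged preparation doesn't decide the entry.
2. Under phase contrast, I'll follow each testis from the apical tip, noting spermatogonia, primary spermatocytes, meiotic figures, round spermatids and elongated bundles wherever they occur.
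3. I'll use the DNA stain to check the most advanced mutant cells, looking at chromosome condensation and for any sign of meiotic division.
4. I'll confirm that the siblings show elongated bundles and phalloidin-stained cones, which tells me that my handling preserves late stages.
5. I'll record the last stage reached in every testis and save representative images.

The missing cones in the mutant follow from the missing spermatids. They don't tell me whether the gene also has a role in individualization, so the entry will make no claim about that.

If the images are as supposed, I'll catalog the line as male sterile, arrested at the primary spermatocyte stage, on light microscopy alone.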